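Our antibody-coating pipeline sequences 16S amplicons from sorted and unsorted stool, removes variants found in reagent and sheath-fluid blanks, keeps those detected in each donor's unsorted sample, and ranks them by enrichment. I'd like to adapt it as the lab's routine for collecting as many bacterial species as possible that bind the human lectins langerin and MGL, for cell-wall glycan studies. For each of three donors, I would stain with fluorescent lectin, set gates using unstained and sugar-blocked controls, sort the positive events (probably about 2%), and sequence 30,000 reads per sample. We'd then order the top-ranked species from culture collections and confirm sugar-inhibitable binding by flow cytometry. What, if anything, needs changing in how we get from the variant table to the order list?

A true binder should be abundant in the sorted fraction relative to the unsorted stool. Contaminants, sticky cells and passengers in aggregates could look the same, but your blanks and sugar-blocked gates reduce these, and testing pure cultures will expose those that remain. A false positive therefore costs you one order. A binder dropped from the table is never tested, which matters more when you want as many species as possible.

So consider whether a real binder could look like something your pipeline discards. Sorting 2% of events can enrich a species up to about fiftyfold. A strong binder making up one in 100,000 stool bacteria would give about 15 of your 30,000 sorted reads, but an expected 0.3 unsorted reads. It would be absent from the unsorted sample roughly three times in four, and your presence filter would remove it as though it had never come from the donor. How many such species your donors carry is unknown, but gut communities have a long tail of rare members, so I would expect real losses.

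Deeper sequencing would move that threshold, but you would be paying to retain a filter whose job the blanks and final binding test largely do already. A collection strain may also have different glycans from the donor's strain, but no treatment of 16S counts can fix that, and your confirmation will keep nonbinders out of the collection.

I would therefore drop the requirement for detection in the unsorted sample and keep the blank filtering. Rank by enrichment with a small pseudocount, so that unsorted zeros stay eligible, and require a modest number of sorted reads, say five to ten, so that stray reads don't drive purchases. Then pool candidates from any of the three donors, order, and confirm as planned.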